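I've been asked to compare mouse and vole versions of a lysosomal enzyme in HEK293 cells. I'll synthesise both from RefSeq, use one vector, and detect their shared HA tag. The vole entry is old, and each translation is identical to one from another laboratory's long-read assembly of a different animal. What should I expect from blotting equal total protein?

Unequal antibody recognition would be the usual concern, but I'm detecting the same tag on both. Building from an old entry does recall rhesus lymphocryptovirus glycoprotein H, whose RefSeq version has a probable in-frame assembly error near residue 614 that removes a cysteine and badly impairs expression. Synthesis turns such a slip into an apparent species difference.

That requires the record to misstate the protein, however, and both of mine agree at every residue with independently obtained genomes. I can expect the bands to reflect the real proteins' behaviour in these cells, plausibly similar though not necessarily equal. I'll order the genes as listed and run the ordinary blot.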